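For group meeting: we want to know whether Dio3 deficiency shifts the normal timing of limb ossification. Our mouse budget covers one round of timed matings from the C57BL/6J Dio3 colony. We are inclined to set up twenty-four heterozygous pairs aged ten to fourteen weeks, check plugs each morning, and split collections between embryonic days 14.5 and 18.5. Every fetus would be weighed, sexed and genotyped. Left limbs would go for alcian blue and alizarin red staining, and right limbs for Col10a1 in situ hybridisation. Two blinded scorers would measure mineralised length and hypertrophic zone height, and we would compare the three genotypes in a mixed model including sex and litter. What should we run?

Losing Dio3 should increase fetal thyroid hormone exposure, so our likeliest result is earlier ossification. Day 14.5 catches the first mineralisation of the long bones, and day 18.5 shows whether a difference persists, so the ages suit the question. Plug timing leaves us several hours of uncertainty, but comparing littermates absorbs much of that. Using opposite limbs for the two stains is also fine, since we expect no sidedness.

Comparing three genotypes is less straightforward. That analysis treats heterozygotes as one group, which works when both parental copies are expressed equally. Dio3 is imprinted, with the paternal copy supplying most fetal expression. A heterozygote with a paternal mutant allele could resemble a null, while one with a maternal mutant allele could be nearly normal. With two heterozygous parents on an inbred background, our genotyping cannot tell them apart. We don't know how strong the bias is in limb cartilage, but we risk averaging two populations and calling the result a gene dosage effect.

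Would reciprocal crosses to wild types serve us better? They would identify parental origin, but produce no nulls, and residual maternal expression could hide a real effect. We therefore need the intercross, but suppose it gave identical limbs in all three genotypes. Could we conclude that timing was normal? They might equally all be early or all be late. Their mothers carry the mutation, and this enzyme limits the thyroid hormone passing through the uterus and placenta, so a wild-type fetus is not necessarily an unexposed one. That is only a risk, but no adjustment for litter or weight could reveal it without an outside baseline.

We'll set up ten wild-type by wild-type pairs alongside fourteen heterozygous pairs, using colony mates of similar age and parity, and split both crosses between days 14.5 and 18.5. That leaves perhaps eight nulls and three control litters per age, so only substantial shifts will be clear. Staining and blinded scoring stay as planned. At each age we'll compare genotypes within litters and compare the two wild-type groups between crosses, never pooling them, with litter as a random effect. Heterozygotes will be shown without any dosage claim.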